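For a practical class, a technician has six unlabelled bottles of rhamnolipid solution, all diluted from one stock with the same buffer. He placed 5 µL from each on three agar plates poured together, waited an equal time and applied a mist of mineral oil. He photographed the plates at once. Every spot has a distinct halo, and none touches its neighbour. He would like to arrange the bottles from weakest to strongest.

Measure the halo widths and put the bottles in that order. The justification follows from the way each ring develops.

A spot deposits an amount of surfactant equal to its concentration, C, times its volume, V. That material moves outward, and the oil droplets change appearance as far out as enough of it has arrived. The position of this boundary depends on C × V, the elapsed time, the agar, and the mobility and potency of the molecules.

Mobility causes trouble when samples differ chemically, as colonies of different staphylococcal species can. A surfactant that stays near its source may then give a smaller ring than a weaker one that travels well, and a drop-spreading test on extracts is needed alongside the halos.

These bottles, however, were filled from one stock and one buffer, so they hold the same molecules. Volume, time and agar are also matched. Only C remains free to vary, and raising it pushes the boundary outward. A wider halo therefore means a stronger solution, and no second assay is called for.

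1. On each photograph, set the scale from a ruler or the known plate diameter.
2. Measure the halo diameter and the original spot diameter in two perpendicular directions, and average each pair.
3. Calculate width as (halo diameter − spot diameter) / 2.
4. Find the mean and standard deviation of the three widths for each bottle.
5. Arrange the bottles by increasing mean, treating neighbours as tied if their difference falls within the variation between plates.
6. Label the bottles with their positions.

This reasoning establishes an order, which is all the technician asked for. It does not make width proportional to concentration. Actual concentrations would require known dilutions of the stock run under the same conditions.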